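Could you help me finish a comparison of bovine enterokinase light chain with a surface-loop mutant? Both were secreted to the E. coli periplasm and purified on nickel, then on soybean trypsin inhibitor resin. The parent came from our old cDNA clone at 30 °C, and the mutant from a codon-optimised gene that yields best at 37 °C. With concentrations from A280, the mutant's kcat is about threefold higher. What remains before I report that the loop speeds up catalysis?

Remake the mutant in your cDNA clone, changing only the mutated codons, and express it beside the parent at one temperature, starting with 30 °C. Codon usage and expression temperature can shift an identical protein's apparent kcat severalfold, probably through folding. Impaired molecules may still bind inhibitor resin, and A280 counts them.

Keep host, induction and purification identical, make independent preparations, and divide Vmax by titrated active sites if possible. Evidence for this effect is limited to one enzyme, but it is yours. Credit the loop only if its advantage exceeds the spread between matched preparations.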